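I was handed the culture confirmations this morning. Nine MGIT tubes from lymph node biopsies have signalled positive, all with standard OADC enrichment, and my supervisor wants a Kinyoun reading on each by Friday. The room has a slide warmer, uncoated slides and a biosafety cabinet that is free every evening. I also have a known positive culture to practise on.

My first thought is to heat-fix and stain, but broth smears largely wash off that way, and I couldn't trust an empty slide. The tubes already hold about 0.5% albumin. It needs UV-C after heating to become a useful glue, so the cabinet's germicidal lamp matters most here.

I'll spread 40 µL across a 1 cm circle, let it dry fully, and give it 2 hours at 65°C. Then it gets at least 4 hours under the lamp, bare and face up, with the cabinet closed. I'll still handle it as infectious while staining.

I don't know this lamp's strength, so I'll first expose the known positive for 4, 8 and 16 hours, in triplicate, with matching slides under dark paper. Haze only tells me that the medium stayed. I need coded counts of 100 fields at 1,000× to pick the shortest adequate exposure.

I'll run sterile medium too, because extra debris could fool me. UV can weaken the staining, so sparse cultures will need their own validation.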